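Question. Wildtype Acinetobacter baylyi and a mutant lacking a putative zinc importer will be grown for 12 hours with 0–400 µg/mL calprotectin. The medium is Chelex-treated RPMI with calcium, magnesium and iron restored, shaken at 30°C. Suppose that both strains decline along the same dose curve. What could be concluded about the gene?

Model answer. The medium has been stripped of several nutrients and only partly rebuilt. When an overlooked ingredient caps growth, capable cells can perform as badly as defective ones. Fibroblasts deprived of glucose to favour a galactose tracer reportedly make less labelled lipid, probably for want of fuel rather than enzymes.

Here manganese was never restored, and calprotectin sequesters it as well as zinc. A zinc importer cannot relieve manganese starvation, so wildtype may sink to the mutant's level.

Matching curves therefore do not exclude a role in zinc uptake. Repeat the main series with 25 µM manganese and no added zinc, alongside series with neither metal, 25 µM zinc, and both. Laboratories report mixed results, so check that the mutant lags with manganese alone and recovers with zinc.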